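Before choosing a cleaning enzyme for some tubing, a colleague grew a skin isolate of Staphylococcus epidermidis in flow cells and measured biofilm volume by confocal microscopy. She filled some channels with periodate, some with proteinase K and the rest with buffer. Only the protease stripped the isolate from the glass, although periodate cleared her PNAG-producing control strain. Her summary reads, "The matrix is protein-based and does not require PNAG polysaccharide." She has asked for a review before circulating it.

Images like these can come from a matrix that needs only protein, or from one that needs protein and PNAG together. Proteinase K can collapse either. Periodate can leave either standing, probably because it opens sugar rings without severing the polymer backbone. Measuring by microscope does not remove that ambiguity, and the cleared control shows only that the reagent worked on that strain.

For now, the summary should read "protein contributes; PNAG undetermined, possibly mixed". To finish the job, she should expose replicate channels to dispersin B, which cuts PNAG. The plate conditions of 20 µg/ml for 30 minutes at 30°C are a starting point. After rinsing treated and buffer channels identically, she should calculate percentage loss as 100 × (1 − treated volume/buffer volume).

Loss clearly beyond channel variation means a mixed matrix. Her original conclusion stands if the enzyme clears the control, spares the isolate, and the isolate's anti-PNAG dot blot is negative.

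Some labs find periodate effective on all their S. epidermidis biofilms, so she should repeat it alongside dispersin B to see whether they disagree in her system.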